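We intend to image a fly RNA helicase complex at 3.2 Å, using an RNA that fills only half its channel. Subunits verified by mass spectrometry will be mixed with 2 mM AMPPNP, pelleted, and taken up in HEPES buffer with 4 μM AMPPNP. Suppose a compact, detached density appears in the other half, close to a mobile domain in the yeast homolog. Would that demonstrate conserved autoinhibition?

One would normally ask about contaminating protein, but your mass spectrometry makes that unlikely. I'd look at the sample's history, since an unoccupied groove spends time with an abundant molecule much like one unit of its substrate. Binding surfaces respond to chemistry, and may collect molecules intended for somewhere else.

AMPPNP meant for the ATPase site could lodge in your half-empty channel, turning a buffer ingredient into an apparent regulatory plug. This is a suspicion, drawn from tentative evidence that ribosomes can retain assembly nucleotide in a vacant RNA site after pelleting and a nominal 500-fold dilution.

So try AMPPNP before the mobile domain, even if the ATPase site is full. Check that the density is about one nucleotide in size, with a stacked base and phosphates beside basic residues or magnesium. Then prepare the complex without AMPPNP and compare at matched resolution. If the density vanishes and the fit is good, report a probable reconstitution artifact, quote the 2 mM, and infer nothing about autoinhibition.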